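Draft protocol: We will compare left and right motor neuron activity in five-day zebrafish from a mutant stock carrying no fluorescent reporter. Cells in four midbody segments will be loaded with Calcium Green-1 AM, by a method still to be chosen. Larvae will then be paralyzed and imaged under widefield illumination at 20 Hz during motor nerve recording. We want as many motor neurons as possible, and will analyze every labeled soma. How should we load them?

Comments: Movement artifact is the customary concern, but paralysis takes care of that.

The harder matter is that nothing except delivery will distinguish your cells from their neighbors. A dye that enters almost any cell is best offered somewhere that mainly the desired cells reach. Opening a direct path to a mixed population gives up that advantage and can damage the connections that provided it.

Motor neurons send axons into muscle, whereas interneurons stay within the central nervous system, which probably explains why dye on muscle is selective. Dissecting toward the cord could cut those axons and admit dye to interneurons. Unequal damage on the two sides might even pass for a mutant asymmetry, although these risks haven't been quantified.

Removing the skin is enough to label most local motor neurons, and sensory neurons load only weakly. I suggest this procedure:

1. Dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4), then dilute 1:50 in Ringer's.
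2. Under 0.02% tricaine, peel the midbody skin from both sides without disturbing the muscle.
3. Bathe the muscle for one full hour, protected from light.
4. Wash thoroughly, paralyze, rinse out the anesthetic, and record at an intermyotomal cleft.
5. Check your technique by loading Rhod-2 AM identically in a separate line with GFP-labeled motor neurons. Look for roughly 84% coverage and 5% off-target cells, treating these as approximate guides for Calcium Green.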